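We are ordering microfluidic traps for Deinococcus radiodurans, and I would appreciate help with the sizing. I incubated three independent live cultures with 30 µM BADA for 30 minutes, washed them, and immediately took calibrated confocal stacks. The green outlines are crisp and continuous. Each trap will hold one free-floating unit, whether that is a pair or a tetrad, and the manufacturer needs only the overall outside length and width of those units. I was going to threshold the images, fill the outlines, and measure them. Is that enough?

Yes, your existing images suit that measurement. In this organism, a half-hour BADA pulse leaves septa essentially dark, so a membrane counterstain is needed when you count sisters, assign division stages, or ask where the wall grows. Your dimensions depend only on the exterior of each whole unit. That is the wall BADA labels, and you imaged it before further growth could expose much unlabeled material. Go ahead with ordinary outline measurements.

1. Confirm that your software has imported the correct pixel size and slice spacing from the image files.

2. For each unit, select the plane in which its outline is widest and in focus. Exclude objects cut off by the image border or the ends of the stack.

3. Subtract the background and apply the same thresholding rule to all three cultures.

4. Fill each closed outline to make a solid mask. Leave automatic splitting switched off, because an attached pair or tetrad should remain one object.

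5. Overlay a selection of masks on the raw images and check that their edges follow the wall. Remove cases in which separate units have merely landed against each other.

6. Record the maximum and minimum Feret diameters, which are the largest and smallest caliper distances across the mask. If the output is in pixels, multiply it by the pixel size in micrometers.

7. Plot both dimensions for each culture and check that the cultures agree reasonably well. Report the median and the 5th and 95th percentiles, since a mean alone would hide the range that the traps must accept.

8. Send those distributions to the manufacturer, noting that optical blur limits the accuracy of the edges. Choose an entrance that admits the larger units and a retaining gap narrower than the smaller ones, with allowance for fabrication tolerance.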